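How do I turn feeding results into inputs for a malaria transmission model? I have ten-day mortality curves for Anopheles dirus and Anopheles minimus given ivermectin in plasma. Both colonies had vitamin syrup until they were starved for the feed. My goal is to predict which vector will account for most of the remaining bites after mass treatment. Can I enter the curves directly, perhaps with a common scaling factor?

Plasma shifts ivermectin mortality in opposite directions in these species: downward for An. dirus and upward for An. minimus, compared with whole blood. Your model would exaggerate the An. dirus share of survivors, and common scaling cannot undo that. Extended vitamin feeding compounds the error by raising that species' LC50.

Generate new curves using fresh whole blood. Allow vitamins only for 48 hours after emergence, then supply 10% sucrose. This removes most of the dietary inflation and may improve baseline survival, which you should confirm against a group given only sucrose.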